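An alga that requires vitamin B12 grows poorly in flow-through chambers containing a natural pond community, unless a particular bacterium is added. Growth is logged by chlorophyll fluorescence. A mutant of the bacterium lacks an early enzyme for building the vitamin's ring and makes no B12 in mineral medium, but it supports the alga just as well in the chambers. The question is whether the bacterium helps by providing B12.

A cell makes B12 when it has both a precursor and working finishing enzymes. The precursor can be homemade or imported, and many bacteria import cobinamide. An early deletion closes only the homemade route. Mineral medium offers nothing to import, whereas a pond community may. The same fluorescence curves would thus appear whether B12 were irrelevant or were being finished from salvaged material.

To separate these explanations, block a step that both routes share. Delete the cobalamin synthase gene in frame in the same parent, and run the parent and both mutants in the chambers. Then test the import route by growing each with and without a harmless dose of cobinamide. Measure B12 by LC-MS as well as support of algal growth, including solvent and cobinamide-only controls.

Salvage predicts that only the late mutant helps less, and that feeding rescues the early mutant but not the late one. If both still help fully, their B12 is probably dispensable here. Confirm a loss by complementation, bacterial counts and measurement of both compounds in the chamber water.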